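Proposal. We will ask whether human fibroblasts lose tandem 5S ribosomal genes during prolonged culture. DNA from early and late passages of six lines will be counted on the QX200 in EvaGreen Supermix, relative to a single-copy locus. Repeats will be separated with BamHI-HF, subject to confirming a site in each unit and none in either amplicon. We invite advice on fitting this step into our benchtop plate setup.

Review. A sequence map shows where an enzyme can cut, but says nothing about whether it will do so once merged into another procedure. Such mergers alter the chemistry and the temperature together, and usually remove any chance of seeing the product.

In this project, repeats that remain connected would be counted as one. The totals would be too low and would partly reflect breakage during extraction. Real loss could be hidden, or gentler handling of late passages could imitate it.

The authors should not rely on setup time for digestion. In their supermix, BamHI-HF achieves little in 15 minutes at room temperature, and HindIII-HF is no better. Both cut at 37 °C. I suggest 15 minutes at that temperature before droplets are formed.

As the evidence is narrow, the proposal should include its own gel. About 140 ng of DNA and 5.5 U of enzyme in 22 µL of 1× supermix should be tested warm and at room temperature, against undigested DNA and a digest in the manufacturer's buffer. Because bulk smearing does not show that every repeat is free, the chosen condition should also reproduce the copy number of a predigested sample. Failing that, all samples should be digested separately and diluted into the mix.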